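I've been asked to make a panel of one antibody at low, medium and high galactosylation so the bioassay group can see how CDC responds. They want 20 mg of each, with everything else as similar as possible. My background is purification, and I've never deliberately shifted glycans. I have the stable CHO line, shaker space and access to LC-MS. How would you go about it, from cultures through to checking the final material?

I'd make one batch and remodel it enzymatically, because separate cultures can differ in more than galactose. Grow enough for 150 mg, purify on Protein A and split it.

For low, use β1,4-galactosidase according to the supplier's instructions. For high, start with 5 to 10 mg/mL antibody, β1,4-galactosyltransferase, 10 mM UDP-galactose and 5 to 10 mM manganese chloride, near pH 7 at 37°C for 24 to 48 hours. Avoid phosphate, which precipitates manganese. Pilot with 1 mg, following conversion by LC-MS.

Repurify both into the same buffer and blend equally for medium, keeping a mock-incubated control. Check glycans, oxidation, aggregates, charge variants, concentration and endotoxin. Aggregates particularly matter because they activate complement.

If enzymes are unaffordable, culture with 0 to 20 mM galactose plus 1 µM manganese, accepting a narrower range. If that does little on top of a full glucose feed, try replacing about 40 to 80% of the fed glucose with galactose. The benefit varies, so check a pilot flask by LC-MS.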